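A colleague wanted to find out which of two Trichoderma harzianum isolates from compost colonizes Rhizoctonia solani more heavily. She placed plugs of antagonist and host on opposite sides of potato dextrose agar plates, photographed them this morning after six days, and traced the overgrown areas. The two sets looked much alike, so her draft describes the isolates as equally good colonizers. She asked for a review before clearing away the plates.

She should keep the plates and harvest them today. Her tracings support only a statement about surface spread. One isolate could have formed a thicker mat or entered underneath the host along the agar, and the outlines would look the same.

The harvest matters most. She needs everything within the Rhizoctonia boundary, including the lowest layer, and nothing beyond it. Plugs and light scrapes can miss patchy or buried growth. Each plate's material should be weighed, frozen and ground before a weighed portion is extracted.

Next she should run absolute qPCR with Trichoderma-specific primers, confirming that Rhizoctonia alone gives no signal and that both isolates carry the same number of targets per genome. A tenfold series of known standards converts Cq into copies per reaction. Multiplying by the dilution factor, by elution volume over template volume, and by harvest mass over extracted mass gives copies per colony.

She can then compare log10 totals across replicate plates, noting any difference in sporulation. Meanwhile, the draft should claim only similar coverage.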